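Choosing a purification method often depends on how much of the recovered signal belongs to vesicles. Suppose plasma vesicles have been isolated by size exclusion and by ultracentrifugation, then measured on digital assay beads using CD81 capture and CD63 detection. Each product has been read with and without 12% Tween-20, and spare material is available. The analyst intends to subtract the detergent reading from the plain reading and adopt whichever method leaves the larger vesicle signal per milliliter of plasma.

The ranking is meaningful only if the subtracted reading represents background. Tween-20 cannot be trusted to provide that. At concentrations up to 15%, it can double or nearly triple the signal, probably because each vesicle yields several fragments displaying both antigens. The subtraction may then turn negative and place the richer product last.

Obtain the baseline by sonication alone. Split each product into matched, detergent-free portions, and sonicate one for about 20 minutes with cooling. Assay equal inputs beside a blank, within the linear range. In average enzymes per bead, check that (sonicated − blank)/(untreated − blank) is close to zero. Then calculate untreated − sonicated, scale for dilution and recovered volume, and divide by the starting plasma volume. Rank the methods on that quantity.

The 20-minute figure is only lightly supported. Establish it locally by sampling at 0, 5, 10, 20 and 30 minutes and taking the first time at which signal settles near the blank. Where possible, measure each antigen separately to exclude epitope damage.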